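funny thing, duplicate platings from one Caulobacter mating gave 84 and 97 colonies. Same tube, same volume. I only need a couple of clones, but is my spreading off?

No, your spreading looks fine. With about 90 colonies per plate, random sampling alone gives a standard deviation of roughly 9 or 10, so 84 and 97 agree well.

Pick three or four well-isolated colonies, restreak them on selective plates to get rid of any lingering donor, and confirm by PCR before freezing the couple you need.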